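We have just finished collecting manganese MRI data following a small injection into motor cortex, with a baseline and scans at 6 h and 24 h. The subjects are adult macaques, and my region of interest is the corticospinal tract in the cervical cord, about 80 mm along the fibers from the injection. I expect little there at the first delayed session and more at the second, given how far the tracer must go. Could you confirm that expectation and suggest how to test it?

Your expectation is sound. Distance misleads in mice, where manganese reaches even brainstem targets well before 6 h and can then fade as the source empties. Your path is 80 mm long. At roughly 5 mm/h, arrival takes about 16 h, which falls between your scans.

Align and normalize the images, calculate 100 × (S(t)/S(baseline) − 1) from mean tract intensity S, and test for a rise from 6 to 24 h, paired within animals. That speed is borrowed from optic nerve, so if the cord remains unenhanced, pilot a later scan.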